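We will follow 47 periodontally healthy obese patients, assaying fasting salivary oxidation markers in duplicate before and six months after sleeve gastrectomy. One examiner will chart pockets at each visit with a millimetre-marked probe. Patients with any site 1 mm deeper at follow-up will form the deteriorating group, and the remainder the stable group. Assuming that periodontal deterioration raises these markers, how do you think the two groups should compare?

The groups will probably look much alike even if deterioration raises the markers, and you may have almost no stable group. Repeat probing commonly differs by 1 mm through changes in force, angle and rounding, even with one examiner. A full chart has up to about 168 sites. If, as a rough illustration, just 5% read deeper by chance, an unchanged mouth would have eight qualifying sites. Nearly everyone would therefore count as deteriorating, diluting the few true cases. Measure the examiner's repeatability, require at least 2 mm of confirmed attachment loss at two or more sites, and relate marker changes to whole-mouth mean depth change, which averages out much of the error.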